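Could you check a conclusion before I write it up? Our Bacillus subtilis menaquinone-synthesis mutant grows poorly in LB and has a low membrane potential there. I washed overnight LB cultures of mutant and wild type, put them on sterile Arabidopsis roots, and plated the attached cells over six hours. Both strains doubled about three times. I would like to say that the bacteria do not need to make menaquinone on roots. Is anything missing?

Your cells may have brought their menaquinone with them. Washing leaves the membrane pool intact, and each molecule is reused, so eight times the minimum covers three doublings. Poor growth in LB does not exclude this, because demand on roots may be lower.

1. Confirm that the mutant needs menaquinone in defined medium, then titrate to a dose that limits yield but preserves viability.
2. Pre-grow both strains in that medium with limiting and with ample menaquinone.
3. Inoculate roots with each culture, with and without menaquinone added back. Titrate this dose separately, since it may be much higher.
4. Calculate doublings as log2(final count/count after attachment), score attachment separately, and sample longer to catch a plateau.

If only the depleted mutant fails and add-back rescues it, carryover probably hid a need for synthesis. If it matches wild type over many generations, the deleted step is dispensable on roots. This masking has been inferred in just one species, so treat it as something to exclude. For now, report only that LB-grown cells showed no defect within six hours.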